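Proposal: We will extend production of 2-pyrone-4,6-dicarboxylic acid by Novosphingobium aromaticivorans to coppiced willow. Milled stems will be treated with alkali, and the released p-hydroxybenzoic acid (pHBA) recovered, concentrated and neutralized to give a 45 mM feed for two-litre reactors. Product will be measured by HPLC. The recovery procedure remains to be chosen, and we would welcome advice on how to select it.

Review: The word "neutralized" hides a quantity that depends on the procedure you choose. A method that gathers acids indiscriminately creates a large demand for base, and all the resulting cations enter the culture. Selecting on recovery alone can thus favour a feed that the cells can barely use.

In poplar, a close relative of willow, the oil from a pH 2 extraction can require about four ammonium ions per pHBA, and its inhibition outweighs any extra aromatics. Co-extracted acids are the probable cause, though they are unidentified and may also be toxic themselves. I suspect that willow will behave similarly. If so, your feed would carry some 180 mM ammonium against a tolerance near 100 mM, and you might reject a good feedstock.

Please specify a selective route. Extract twice at pH 5.5 with equal volumes of ethyl acetate, back-extract into portions of plain water, concentrate to about 75 mM, and neutralize with ammonium hydroxide, since sodium inhibits more. Support for this is limited and comes from poplar slurry first heated in acid, so compare it with a pH 2 extraction on a small willow sample. Report both pHBA recovery and moles of ammonium per mole of pHBA. Make a ratio near 1, with projected ammonium below 100 mM including pH control, the condition for starting reactor work.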